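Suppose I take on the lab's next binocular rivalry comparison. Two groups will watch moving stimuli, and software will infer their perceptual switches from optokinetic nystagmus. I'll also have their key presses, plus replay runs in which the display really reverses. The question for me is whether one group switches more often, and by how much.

At least one nystagmus detector pulls rates toward the middle, raising slow switchers and lowering fast ones, while still correlating strongly with reference counts. That's established for young adults viewing moving dots, so I must check our setup.

For each group, I'll graph detected rates against presses and against replay reversals. Points on the equality line show no sign of this bias. If both groups share one flattened line per reference, I'll report the raw difference as probably understated. Unequal or unmeasured errors could shrink, inflate or invent it, so then I'll require a second measure.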